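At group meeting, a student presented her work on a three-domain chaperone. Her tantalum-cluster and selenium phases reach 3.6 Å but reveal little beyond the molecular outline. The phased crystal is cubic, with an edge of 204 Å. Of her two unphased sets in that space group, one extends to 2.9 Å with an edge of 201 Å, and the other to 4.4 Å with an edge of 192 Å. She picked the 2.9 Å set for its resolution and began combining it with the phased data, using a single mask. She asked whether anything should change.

Cell differences among crystals of one form usually come from variations in water content during growth, soaking and cooling. They make each crystal sample the molecular transform differently, which is why averaging between crystals improves phases. Trouble arises when the best diffraction comes from a strongly shrunken crystal, with edges perhaps 6% shorter, in which domains may have moved beyond the reach of one operator. One then starts with a closer cell, even at poorer resolution.

Her best crystal, however, is already the closest. The change from 204 to 201 Å is only 1.5%, and the strongly contracted crystal is the one she left out. Her choice is sound, and she should continue as follows.

1. Confirm the useful resolution of the native from I/σ and Rpim, which is approximately Rmerge/√(multiplicity − 1).
2. Apply density modification to the experimental map, add tentative helices and check that the mask covers them.
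3. Make sure that both crystals are indexed alike, since some cubic space groups allow alternatives.
4. Run the averaging in a program such as DMMULTI, entering only amplitudes and sigmas for the native. Begin with the molecule placed identically relative to the symmetry axes, and refine that operator.
5. Extend the phases in small steps towards 2.9 Å, checking that connectivity improves and new secondary structure appears.
6. Assign the domains, dock any homologues, build where the density permits, and refine against the native while following Rfree.

She has no reason to begin with the 4.4 Å data or to plan separate domain searches, because her high-resolution crystal takes part in the averaging directly. A difference of 1–2% can be enough to help, though that range is only a guide. If the map barely changes, she should compare the amplitudes of the two sets, since a truly isomorphous partner contributes little new phase information.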